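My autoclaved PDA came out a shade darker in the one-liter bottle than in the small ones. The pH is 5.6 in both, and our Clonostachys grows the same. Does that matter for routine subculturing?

No, it's fine for routine subculturing. A liter stays hot longer than a small bottle, so the glucose browns a little more. With the pH unchanged and your Clonostachys growing normally, you can use it as usual.

If you want matching batches for growth or pigment comparisons, autoclave equal volumes of 500 ml or less, unload promptly once it's safe, and avoid holding the agar molten for hours. I'd only remake a batch that turned distinctly brown, set softly or dropped noticeably in pH.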